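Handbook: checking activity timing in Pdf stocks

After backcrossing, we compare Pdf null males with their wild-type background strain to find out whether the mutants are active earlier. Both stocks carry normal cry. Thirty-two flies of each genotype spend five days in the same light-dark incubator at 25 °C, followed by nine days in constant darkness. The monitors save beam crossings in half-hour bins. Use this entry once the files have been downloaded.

1. Check the genotypes and lighting, because they determine whether one condition is enough. Flies lacking both CRY and PDF signaling need several intensities when tested in constant light, where brightness can reverse their apparent shift. These flies have CRY and were recorded in darkness, so the ordinary two-group comparison applies.
2. Score rhythmicity and period for each genotype. Pdf mutants often lose their rhythms in darkness, and a peak fitted to an arrhythmic record means little.
3. Fit a cosine to each fly's second day in darkness and take its peak. Using the same early day catches both groups before rhythms fade.
4. Calculate circular means, since clock time repeats every 24 hours. Subtract control from mutant and wrap the result as ((difference + 12) mod 24) − 12. A negative value means that the mutants peaked earlier.
5. Bootstrap whole flies for a confidence interval, because each fly is one observation.
6. Report the difference alongside the periods, since a faster clock also produces earlier peaks. No series of light intensities is needed.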